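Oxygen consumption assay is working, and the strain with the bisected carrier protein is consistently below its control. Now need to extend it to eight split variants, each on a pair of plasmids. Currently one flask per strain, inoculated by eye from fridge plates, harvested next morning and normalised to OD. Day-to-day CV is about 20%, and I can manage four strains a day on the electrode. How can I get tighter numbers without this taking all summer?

Standardise the cultures first, because growth phase strongly affects respiration. Start precultures from fresh streaks, then inoculate to a calculated OD so that each reaches 0.5 to 0.8 at its electrode slot. Select for both plasmids throughout, including the final overnight flask, and grow a control carrying both markers in the same medium. Use raffinose or galactose if your promoters allow and the variants grow on it, to avoid glucose repression.

Run the control plus three variants daily, in random order, and analyse with day as a block. Three independent transformants per variant takes eight electrode days, or about three weeks with preparation. Add replicates only for close calls.

Calibrate daily, fix temperature and stirring, and measure OD on the suspension going into the chamber. If the halves overlap in sequence, blot each harvest for recombination to full length, which would mimic rescue and can spread overnight in rich medium. If you can borrow a plate-based oxygen reader, screen all eight together first.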